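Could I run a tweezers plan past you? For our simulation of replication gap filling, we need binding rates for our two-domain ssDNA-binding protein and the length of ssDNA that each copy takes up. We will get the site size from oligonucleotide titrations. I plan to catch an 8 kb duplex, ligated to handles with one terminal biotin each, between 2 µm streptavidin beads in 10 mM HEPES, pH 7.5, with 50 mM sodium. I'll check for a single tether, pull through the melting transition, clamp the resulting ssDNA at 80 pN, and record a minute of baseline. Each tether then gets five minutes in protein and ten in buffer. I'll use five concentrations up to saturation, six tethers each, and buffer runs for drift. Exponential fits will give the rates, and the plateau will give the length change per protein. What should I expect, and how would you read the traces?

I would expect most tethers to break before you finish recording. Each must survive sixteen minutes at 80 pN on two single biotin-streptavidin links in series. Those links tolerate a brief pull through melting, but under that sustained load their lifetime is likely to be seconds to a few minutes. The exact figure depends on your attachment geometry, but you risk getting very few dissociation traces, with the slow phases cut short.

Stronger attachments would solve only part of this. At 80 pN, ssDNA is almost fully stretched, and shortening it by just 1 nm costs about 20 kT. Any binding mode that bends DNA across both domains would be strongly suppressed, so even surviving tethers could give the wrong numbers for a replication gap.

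If bending is that costly, what would a large plateau at 80 pN mean? Pulling through the transition does not guarantee that the complementary strand detaches, and it may hang slack beside the taut one. Should your protein link them, each would bear less force and stretch less. The extensible freely jointed chain puts the difference between 80 and 40 pN near 0.05 nm per nucleotide. Shortening of that size would make load sharing a leading explanation, and a smaller signal could still be partial coupling. Neither could safely be converted into length per protein.

I would build the tether with both biotins on one strand and remove its partner by exonuclease digestion, checking the bare force curve before adding protein. Run your concentrations and replicates at about 15 pN to ease both breakage and suppression of bending. Obtain the on-rate from the concentration dependence and the off-rate from washout. The saturated shortening divided by the estimated protein count then gives your simulation a value specific to 15 pN.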